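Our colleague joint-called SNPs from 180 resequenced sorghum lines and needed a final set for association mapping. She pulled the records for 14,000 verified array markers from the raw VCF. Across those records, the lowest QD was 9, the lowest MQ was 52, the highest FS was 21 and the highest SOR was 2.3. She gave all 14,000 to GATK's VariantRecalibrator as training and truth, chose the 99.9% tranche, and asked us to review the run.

The setup is sound. Array markers cause trouble when some are poorly called in the cohort's own reads, because the model learns from those records and a sensitive tranche lowers its cutoff to keep them. The remedy is to drop markers with QD < 2, FS > 60, MQ < 40 or SOR > 3. Her worst values, taken from this very callset, clear all four limits, so that step would remove nothing. She should keep the whole list and apply the model at 99.9% as planned.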